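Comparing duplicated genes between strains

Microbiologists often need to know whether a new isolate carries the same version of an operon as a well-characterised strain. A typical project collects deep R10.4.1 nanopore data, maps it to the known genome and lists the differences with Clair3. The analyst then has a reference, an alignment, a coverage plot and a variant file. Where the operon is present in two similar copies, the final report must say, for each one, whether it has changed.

It is tempting to equate good coverage and an absence of calls with identity. That inference can fail where a long repeat is also rich in variants. Reads cross between copies during alignment, leaving coverage intact but blending the alleles. A haploid caller may then omit real SNPs, even while reporting their neighbours correctly.

**Screening.** Compare the reference with itself using `nucmer --maxmatch --nosimplify`, followed by `show-coords -rTH -I 60`. Exclude the trivial alignments of regions to themselves and merge what is left. Tally variants in 100 bp windows, adding differences visible only in the pileup, and mark repeats that exceed the genomic background. Most repeats are called correctly, so wholesale masking sacrifices good data for almost no gain.

**Reading the pileup.** Base counts reveal what coverage conceals. Examine every copy, using single-copy regions to gauge ordinary error. A copy that truly matches shows nearly unanimous reference support. A substantial second allele suggests mismapping, especially when one of the two bases is found in the partner copy.

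**Calling again.** Run Medaka with the model corresponding to the basecaller. It can find variants that Clair3 and most other callers jointly overlook, so a majority vote among programs is unsafe.

**Resolving the copies.** This stage settles the question. Collect reads that continue far into unique sequence, on both sides if possible, or use a de novo assembly that spans the copy. Count the qualifying reads, since a long average length does not show that they dominate locally. Check that mixed positions become clean, and align each consensus to the reference. Persistent mixtures raise the possibility of additional copies or an impure culture.

**Reporting.** Reserve "identical" for copies with their own supporting evidence. For the remainder, state "no variants called; sequence unresolved in a variant-dense repeat".

Evidence on this failure and on Medaka's advantage is sparse, and no failure rate or length and similarity cutoffs are established. Comparing calls with flank-anchored reads tests both at any given locus.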